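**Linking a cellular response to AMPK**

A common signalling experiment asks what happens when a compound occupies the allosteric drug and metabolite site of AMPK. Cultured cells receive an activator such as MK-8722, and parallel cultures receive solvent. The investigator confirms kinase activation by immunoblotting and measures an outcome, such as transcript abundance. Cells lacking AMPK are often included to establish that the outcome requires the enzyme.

The interpretation depends chiefly on concentration. Excess activator can compromise mitochondria, and the resulting AMP stimulates AMPK independently of the drug site. Both pathways disappear in a knockout, so that control cannot distinguish them. With MK-8722, about 1 µM or less generally gives signalling without detectable respiratory harm. A few micromolar can recruit AMP sensing, and 10 µM can inhibit respiration.

Establish the working dose over approximately 0.1 to 10 µM, keeping the cells, medium and duration of the intended experiment. Phenformin provides an energy-stress comparison. The correct choice is the lowest concentration at which ACC and raptor are strongly phosphorylated while AMPK Thr172 remains near its resting level.

Climbing Thr172 phosphorylation warrants suspicion, although direct protection from phosphatases can also produce it. Cells expressing AMP-insensitive γ1 R299G help resolve the ambiguity: relative to wild-type γ1 cells, they retain direct effects and show weaker AMP-driven ones.

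These boundaries are compound-specific and rest on brief exposures in few cell types. Re-establish them after changing serum, differentiation state or treatment length.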